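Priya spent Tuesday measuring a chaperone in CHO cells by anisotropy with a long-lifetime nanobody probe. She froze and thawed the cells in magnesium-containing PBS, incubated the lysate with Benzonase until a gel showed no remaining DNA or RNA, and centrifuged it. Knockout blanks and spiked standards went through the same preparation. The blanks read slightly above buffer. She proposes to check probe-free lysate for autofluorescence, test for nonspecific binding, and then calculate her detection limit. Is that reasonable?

Yes, she should proceed as proposed. A raised blank in freeze-thaw lysate points first to soluble DNA and RNA when the sample has only been spun, because they remain in solution and can slow the probe. Priya's preparation already degraded them, as her gel confirms, so more enzyme is unlikely to help. Optical background and nonspecific binding are the right things to examine now. After those checks, she can treat the remaining offset as her practical floor and report 3.3σ/slope, using the standard deviation of her knockout blanks and the slope below saturation.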